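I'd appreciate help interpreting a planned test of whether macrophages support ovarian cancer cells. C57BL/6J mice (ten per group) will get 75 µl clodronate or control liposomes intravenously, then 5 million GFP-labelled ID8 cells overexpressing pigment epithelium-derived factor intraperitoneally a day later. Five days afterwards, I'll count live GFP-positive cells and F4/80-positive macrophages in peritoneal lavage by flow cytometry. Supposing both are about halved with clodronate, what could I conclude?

You could reasonably conclude that macrophages, or the monocytes that supply them, support the early survival or expansion of these ID8 cells in the peritoneal cavity, provided the halving is in absolute numbers and is clear against the variation between mice.

The alternative to consider is that clodronate kills the tumour cells directly. That would require them to meet and take up a substantial dose, which your route and timing make very unlikely. Intravenous liposomes are largely captured by phagocytes in the liver, spleen, marrow and blood within hours, and they cross intact vessel walls poorly. Your tumour cells arrive a day later, in a different compartment, and are far less phagocytic than macrophages. Any clodronate released from dying cells crosses membranes poorly and is quickly excreted or bound to bone. Direct toxicity is therefore not a credible explanation for losing half the tumour cells.

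The control liposomes account for the lipid and the injection, and the F4/80 count confirms that the treatment reduced macrophages where the tumour cells were. A partial reduction is reasonable after intravenous dosing, which can limit monocyte recruitment while sparing many resident peritoneal macrophages.

I would report that systemic depletion of macrophages and monocytes roughly halved the live tumour cells recoverable by lavage at day five, supporting a role for these phagocytes in early tumour cell persistence. That statement applies to the PEDF-overexpressing line, since that is the one you are testing.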